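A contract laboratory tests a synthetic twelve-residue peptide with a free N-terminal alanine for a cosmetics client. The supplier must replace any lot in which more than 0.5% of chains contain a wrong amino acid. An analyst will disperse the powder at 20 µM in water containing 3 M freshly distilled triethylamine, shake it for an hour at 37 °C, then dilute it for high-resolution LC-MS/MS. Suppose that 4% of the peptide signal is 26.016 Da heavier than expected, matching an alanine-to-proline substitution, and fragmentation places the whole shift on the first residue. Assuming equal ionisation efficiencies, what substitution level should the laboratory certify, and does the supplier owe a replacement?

Taken at face value, 4% is eight times the contractual limit. Equal ionisation is given, and high resolution separates a 26.016 Da shift from isotope peaks and common metal adducts. Fragmentation also rules out a change farther along the chain. The measurement thus establishes an extra C2H2 on the first residue, but assigning it to proline assumes that those atoms were present in the supplied powder.

The same formula results when acetaldehyde condenses with an amine and loses water. At a free N-terminus, the resulting imine can cyclise onto the neighbouring amide nitrogen to form an imidazolidinone, which can survive dilution and chromatography. This product has exactly the mass of the proline variant, and ordinary backbone fragments can place its shift on residue one. Better mass accuracy cannot distinguish them.

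The preparation offers a plausible source, because triethylamine oxidises to release acetaldehyde. Fresh distillation reduces accumulated impurities, but it does not prevent new oxidation during an hour of warm shaking in air. The scale is also unfavourable. Modifying 4% of a 20 µM peptide consumes only 0.8 µM aldehyde, less than one molecule per three million of triethylamine. Even with incomplete capture, a trace would suffice, and the basic medium keeps the terminal amine unprotonated and reactive.

A real synthesis error remains possible, for example through a contaminated alanine building block. However, the shift lies precisely at the site exposed to this side reaction, and it has precisely the expected composition. The result cannot apportion the signal between the two causes, so it demonstrates neither failure nor compliance.

No substitution level should be certified from this run, and no replacement is owed on this evidence. The 4% is probably an acetaldehyde adduct formed during preparation, although that is unproven. The laboratory should reanalyse fresh powder dissolved in dilute formic acid without triethylamine, against an authentic proline-variant standard, and require replacement only if confirmed substitution exceeds 0.5%.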